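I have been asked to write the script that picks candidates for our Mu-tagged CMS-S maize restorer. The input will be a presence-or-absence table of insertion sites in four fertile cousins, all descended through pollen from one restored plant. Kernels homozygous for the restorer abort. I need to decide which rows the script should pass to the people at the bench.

A simple intersection could delete the answer, since the causal insertion sometimes fails to show up in one fertile relative. That might be a missed detection or a different restorer, and neither rate is established. I'll output complete matches first, with three-of-four matches next in line. The bench should recheck negatives by PCR with controls, then cross confirmed noncarriers to a CMS-S carrier. Normal kernels would excuse the absence, whereas about half aborted would indicate the same locus. I'll pass both tiers along and let independent alleles establish the gene.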